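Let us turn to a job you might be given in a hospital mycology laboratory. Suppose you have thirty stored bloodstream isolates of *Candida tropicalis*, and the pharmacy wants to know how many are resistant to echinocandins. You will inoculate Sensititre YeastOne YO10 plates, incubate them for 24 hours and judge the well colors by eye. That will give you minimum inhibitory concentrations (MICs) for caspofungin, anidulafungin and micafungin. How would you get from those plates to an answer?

Watch for caspofungin rows that are pink throughout. In clade I *Candida auris*, about a third of *FKS1* wild types look like this and falsely read as resistant, while true mutants can look the same. Whether *C. tropicalis* shares the problem is something to check.

For such rows, also record the lowest concentration that roughly halves growth against the drug-free well, labeling this subjective reading as off-label. Read anidulafungin and micafungin by color on every plate, since either caspofungin endpoint can miss resistance. In *C. auris*, either MIC above 0.25 mg/L flags a possible mutant. These steps aren't established for your species, so keep its own breakpoints.

Why the pink? The dye reports metabolism, and the affected wells convert it despite visibly reduced growth. Paradoxical growth might explain that, as might trailing or tolerance. The cause is unsettled, and you read the plate the same way whichever it is.

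Have two blinded readers try the steps on sequenced *C. tropicalis* wild types and mutants. Until then, confirm all-pink isolates before counting them as resistant.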